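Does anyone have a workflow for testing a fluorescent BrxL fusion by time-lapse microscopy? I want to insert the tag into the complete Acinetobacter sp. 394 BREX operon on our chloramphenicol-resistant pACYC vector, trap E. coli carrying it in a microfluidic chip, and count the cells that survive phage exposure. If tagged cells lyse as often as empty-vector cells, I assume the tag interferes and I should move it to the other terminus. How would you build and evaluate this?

Before blaming the tag, make sure that the operon around it survived cloning. BrxL-mutant assemblies of this plasmid can emerge from DH10B with inactivating mutations in just about every clone, so the same concern is worth guarding against with a fusion. A cell could glow nicely and still lyse because another defence gene is broken.

I would transform the assembly directly into ER2683, which maintains active BREX. Its record of giving intact clones comes from everyday cloning without a matched comparison, so DNA or assembly quality might also be behind the difference. It is still the best starting choice.

1. Build the fusion in a small plasmid with brxL as its only BREX gene, and verify it there.
2. Amplify the fusion as one fragment and everything else in the operon plasmid as two, with overlaps at each join.
3. Gel-purify the three products and run a Gibson reaction.
4. Put that reaction into ER2683 with no intermediate host, selecting with chloramphenicol at 25 µg/mL.
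5. Have several plasmids sequenced all the way round, since a disabling change may sit kilobases from the tag. Maintain correct clones in ER2683.
6. Check function by plaque assay against the untagged operon, empty vector and a brxL deletion, with a minimum of three biological replicates. Protection equals the titre on empty vector divided by the titre on the strain being tested.
7. Image those same verified strains under matching infection conditions and compare the fractions that survive.

If correct clones prove elusive, transform both DH10B and ER2683 from one assembly tube, and separately with verified wild-type plasmid, then read several complete plasmids per transformation. Mutations restricted to one strain implicate the host, while mutations restricted to the assembly in both implicate the fragments or fusion.

Move the tag only when a fusion with an otherwise correct plasmid protects less well than the untagged control.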